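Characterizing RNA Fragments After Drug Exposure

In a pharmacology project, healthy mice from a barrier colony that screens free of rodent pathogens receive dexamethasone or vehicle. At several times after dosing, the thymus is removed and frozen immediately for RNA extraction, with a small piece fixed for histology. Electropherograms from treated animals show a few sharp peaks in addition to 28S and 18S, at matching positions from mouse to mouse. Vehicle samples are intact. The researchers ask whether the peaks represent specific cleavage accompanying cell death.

Sharp fragments warrant suspicion when they come from cells maintained in culture. There, Mycoplasma can spread unnoticed through a stock and change diffuse drug-induced degradation into an orderly set of bands. These samples went directly from healthy, screened animals into the freezer. With no culture stage in which such contamination could arise, the researchers can adopt specific cleavage as their working hypothesis and investigate it normally.

1. Confirm that treated and vehicle tissues were collected and extracted side by side. Intact controls, together with fragments that accumulate after dosing, argue against damage during dissection.

2. Size each extra peak against the RNA ladder, using heat-denatured samples. Recurring sizes in separate animals support preferred cutting positions.

3. Measure the extent of degradation by dividing total abnormal area by the sum of the 28S and 18S areas. Apply the same boundaries throughout, count any diffuse signal, and normalize to vehicle animals from the same time point. Treat each mouse as one replicate, and report any sample too degraded to score.

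4. Identify the parent molecule by northern blotting. Begin with probes for both ends of 28S, adding internal or 18S probes for fragments left unexplained.

5. Locate the cuts by primer extension or by sequencing fragment ends. Analyse vehicle RNA in parallel to distinguish new ends from background.

6. Assess death independently in the fixed tissue, for example by nuclear morphology and staining for cleaved caspase-3. Compare its timing with the appearance of the fragments.

If defined ends accumulate as cells die, the result can be reported as site-specific rRNA cleavage associated with apoptosis. This is a plausible outcome, because glucocorticoids induce apoptosis in thymocytes and apoptosis can yield discrete rRNA fragments. Naming the responsible nuclease would require further evidence, such as loss of the fragments when that enzyme is removed.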